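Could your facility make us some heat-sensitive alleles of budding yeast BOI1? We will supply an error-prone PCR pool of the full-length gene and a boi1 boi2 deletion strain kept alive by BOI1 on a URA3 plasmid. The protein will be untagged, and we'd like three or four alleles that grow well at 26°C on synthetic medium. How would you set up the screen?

We can, though the choice of warm plate takes some thought, because you are using heat to expose a defect in something that responds to heat. A living cell adjusts to a challenge, and an adjustment that sets in at a higher dose can cover a weakness that was plain at a lower one.

Here the weakness would be in Boi1's lipid-binding PH domain. The membrane lipid PI(4,5)P2 rises at 37°C and may prop that domain up, although this explanation is unproven. A standard 37°C plate would therefore pass useful mutants as healthy, and we would throw them away.

Several full-length boi1 mutants fail at 35°C yet grow quite well at 37°C, so we will let 35°C decide. We will put your pool on a centromeric plasmid, since these alleles have come from plasmid shuffling and not from integration, and remove the covering plasmid on 5-FOA at 26°C. We will then replica plate about 15,000 colonies at 26°C, 35°C and 37°C, measure the shelf temperatures, and score after two days. Expect only a handful of hits. Anything that grows at 26°C and fails at 35°C will be kept and retested by serial dilution beside the parent, however healthy it looks at 37°C.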